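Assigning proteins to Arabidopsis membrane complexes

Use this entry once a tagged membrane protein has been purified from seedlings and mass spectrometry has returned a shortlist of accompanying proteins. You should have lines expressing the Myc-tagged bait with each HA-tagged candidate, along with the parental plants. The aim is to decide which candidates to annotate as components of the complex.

Base the decision on native co-migration. Requiring every candidate to pull down the bait can discard most of a complex, because real subunits may co-precipitate in one direction only.

1. Solubilize crude membranes in mild detergent and find conditions that give a sharp bait band on native PAGE. Run the candidates alongside and probe for both tags. Members of one stable assembly should travel together. If the bait complex always falls apart on the gel, this procedure cannot be used.
2. Include plants lacking the tag for each antibody. Anti-HA can recognize a large endogenous species, making every candidate seem to occupy the same complex.
3. When a candidate has no band at the bait's position, repeat across a detergent dilution series. For dodecyl maltoside, work from 1% to below 0.08%, checking that the bait is still extracted. Detergent can remove one subunit and leave the remainder running sharply. Titrate before rejecting or downgrading the candidate, and try tagging its other terminus only if the band stays absent.
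4. Immunoprecipitate in both directions with negative controls. Load about 1% of the input, 3–10% of the eluate for the captured protein, and the rest for its partner, whose signal is usually weaker.
5. Annotate a subunit when co-migration is reproducible and either pull-down is specific. Mark co-migration alone as provisional. Mark co-precipitation alone, after titration, as association, since bystanders such as ribosomal proteins can follow a bait.
6. Examine doubtful candidates in a mutant or knockdown of a known subunit, looking for a lost native band or reduced abundance. Use both native and denaturing blots, because a protein can leave the complex without being degraded.
7. Do not reject a candidate solely for unexpected localization, or because deleting it leaves the complex's migration unchanged. Real subunits can do both.

The evidence for these rules is limited and mixed, and a tightly bound client could pass. Try them on an established subunit of your complex first.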